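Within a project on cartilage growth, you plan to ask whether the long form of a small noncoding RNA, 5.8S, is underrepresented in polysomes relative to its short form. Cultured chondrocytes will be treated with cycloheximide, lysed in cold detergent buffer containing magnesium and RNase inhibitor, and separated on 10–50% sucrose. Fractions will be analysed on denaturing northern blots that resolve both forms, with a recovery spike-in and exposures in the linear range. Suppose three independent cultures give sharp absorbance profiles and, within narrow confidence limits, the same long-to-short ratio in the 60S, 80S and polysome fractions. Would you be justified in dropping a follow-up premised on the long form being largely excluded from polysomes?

Each large ribosomal subunit carries one 5.8S molecule, so your ratio effectively counts the two kinds of subunit in each fraction. If the long form were largely excluded, its ratio to the short form should fall severalfold between the 60S and polysome fractions. That is far larger than anything narrow confidence limits could conceal.

Could the polysome signal come from somewhere else? Free subunits and inactive 80S ribosomes can trail into heavier fractions, and precursors or aggregates can sediment there too. To erase a severalfold depletion, however, they would have to supply most of the 5.8S in that region, which is hard to reconcile with sharp polysome peaks. Extensive run-off or nuclease cleavage would have collapsed those peaks. Exchange after lysis is also implausible, because 5.8S is extensively paired with 28S inside the subunit, and cold, magnesium and cycloheximide keep elongating ribosomes on their messages.

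The blot is unlikely to manufacture equality either. The forms differ by only a few nucleotides and are resolved in the same lane, so loading and recovery affect them together, while any constant difference in probe or transfer efficiency cancels between fractions. Linear exposures exclude compression of the ratio by saturation.

A preference confined to a few messages could still disappear in the bulk signal, and cells in intact cartilage might behave differently. Those are separate hypotheses, however, and neither rescues wholesale exclusion in these cultures.

You would be justified in dropping the follow-up, with very little risk of having missed the large effect on which it depends.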